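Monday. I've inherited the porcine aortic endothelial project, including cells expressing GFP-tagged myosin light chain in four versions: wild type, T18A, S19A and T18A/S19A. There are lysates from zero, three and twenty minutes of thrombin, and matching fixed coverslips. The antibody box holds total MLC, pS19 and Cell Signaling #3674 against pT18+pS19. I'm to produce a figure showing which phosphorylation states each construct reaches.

Most people would run a standard gel, probe with #3674 and label every band "di-phosphorylated," expecting only wild type to appear. That would mislabel one of my constructs. S19A still gets phosphorylated on T18, and this antibody detects that form on blots. So I expect wild type and S19A to be positive, with T18A and the double mutant negative. Anti-pS19 should pick out wild type and T18A.

Could I validate on untransfected cells instead? No, because there it sees only the di-phosphorylated form. Perhaps it mainly reads pT18, which native MLC seldom carries alone, or perhaps the alanine helps it bind. Either way, I must count phosphates on the mutant itself.

First I'll blot all four constructs with the three antibodies, comparing time zero with three minutes, near the peak. I need vector-only lysate too, to identify endogenous MLC. Overexpression may suppress that protein, so it can't be my standard.

Then comes the decisive gel: 10% acrylamide, 30 μM Phos-tag and 60 μM MnCl2. It gets 30 minutes in transfer buffer plus 2 mM EDTA and 15 minutes in plain transfer buffer before blotting. I'll make one blot per antibody. GFP-tagged wild type supplies the ladder, with unphosphorylated protein lowest, then mono, then di. The S19A signal should align with mono, and both phospho-antibodies should miss the double mutant.

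My graph will use total-MLC densities, with each fraction calculated as that band divided by (unphosphorylated + mono + di).

The coverslips need their own validation. S19A cells hardly stain with #3674, so I can't take a dark field to mean that T18 is unphosphorylated.

I can't predict how strong the S19A band will be, and a different antibody or stimulus would mean retesting. For the functional follow-up I'll recommend T18A/S19A, since both single mutants can still support peripheral actin bundles and barrier opening.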